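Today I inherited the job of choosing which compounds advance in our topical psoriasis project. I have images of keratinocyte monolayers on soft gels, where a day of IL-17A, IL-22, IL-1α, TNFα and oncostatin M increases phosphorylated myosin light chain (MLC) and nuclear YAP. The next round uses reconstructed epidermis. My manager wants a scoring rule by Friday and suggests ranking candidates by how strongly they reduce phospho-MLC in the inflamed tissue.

That rule assumes inflamed tissue has too much phospho-MLC, and it may well have too little. These cytokines can lower it in stratified epidermis within 24 hours, although monolayers show a rise even on soft gels. I could end up rewarding compounds for moving tissue further from normal. I need to establish the tissue response before ranking anything.

1. I will locate both forms in healthy cultures, expecting phospho-Ser19 mainly in basal cytoplasm and phospho-Thr18/Ser19 around spinous and granular cells.
2. I will predict weaker signals and interrupted borders after cytokines. The junctions and differentiation associated with the border signal both suffer, which is a plausible though unproven cause.
3. I will subtract background, average across the epidermis and normalize to each model's own control, then assess layers and border continuity. Independent pilots will set our assay window. IL-36γ induction and increased phospho-MLC in companion monolayers will verify stimulation.
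4. I will assess E-cadherin, β-catenin and keratin 10 as proteins, adding a 48-hour harvest. Transcripts could miss the junctional loss.
5. I will divide background-corrected nuclear YAP by the neighboring cytoplasmic signal. This increases in both models, so it needs its own column.
6. I will include reference inhibitors. Blebbistatin and Y-27632 disturb junctions and increase nuclear YAP in monolayers, so suppressing myosin is no guarantee of benefit. The ROCK2 inhibitor KD025 at 20 μM can preserve junctions and restrain YAP without clearly shifting diphosphorylated MLC in inflamed tissue. The proposed rule would miss it, although I cannot exclude off-target action.

On Friday I will propose ranking by junction preservation and return of YAP toward baseline, with phospho-MLC reported alongside. The rule stays provisional until our pilots are in, since the reversal is known mainly from immunostaining of a single line and gives no direct measure of force.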